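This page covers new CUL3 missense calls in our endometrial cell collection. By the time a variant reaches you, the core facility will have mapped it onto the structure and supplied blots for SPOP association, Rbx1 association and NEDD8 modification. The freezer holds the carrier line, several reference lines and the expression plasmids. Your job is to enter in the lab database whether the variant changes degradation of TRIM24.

1. Leave the entry as "unresolved" even if the facility's blots are normal. They omit substrate recruitment, which a conservative change outside known interfaces can still weaken.

2. Compare normalized TRIM24 levels (S) at matched, nonsaturating expression. Record (S_vector − S_variant)/(S_vector − S_wild-type), where one means full function. Proceed only if wild type clearly lowers TRIM24, because the score is otherwise meaningless.

3. Always measure TRIM24 captured per SPOP pulled down, in all three conditions, because this tests the omitted step. Pretreat briefly with MG132 so that accumulated substrate cannot compensate for feeble binding.

4. Always deplete CUL3 and SPOP, one at a time, in carrier and reference lines. An already idle pathway has nothing to lose, so suspect one if only the carrier's TRIM24 fails to rise after verified depletion.

5. Examine ubiquitin transfer if degradation fails despite normal recruitment, since the fault may lie later.

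6. Check half-life, ubiquitination, transcript levels and a degron mutant, because abundance alone does not prove turnover.

7. Enter a verdict for TRIM24 only. Evidence for these defects is sparse, and other substrates need their own tests.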